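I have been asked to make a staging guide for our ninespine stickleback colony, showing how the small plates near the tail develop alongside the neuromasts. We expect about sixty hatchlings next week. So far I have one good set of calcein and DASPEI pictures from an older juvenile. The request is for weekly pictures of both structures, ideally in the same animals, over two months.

Using the same animals is the part I need to change. In threespine sticklebacks, weekly calcein works, but repeated DASPEI reportedly gives unreliable neuromast labelling. If ninespines behave similarly, my guide could show neuromasts arriving late or disappearing when they had merely failed to stain. One good session cannot exclude that.

The evidence is an unquantified observation, other labs have had mixed results, and it may not carry across species. I will build the guide on single exposures and check repetition separately.

1. I will reserve eight fish for following plates and thirty-two for one-off pictures, four each week. The remainder are for the check.
2. The eight go into individual tanks at one week old. Their weekly routine is 10 minutes in 0.2% calcein, two washes and imaging under light anaesthesia, with no DASPEI.
3. Each one-off fish gets calcein and, a day or two afterwards, 15 minutes in 0.025% DASPEI. I then rinse, photograph and retire it. First I must confirm that these doses suit ninespine fry and that our FITC and Texas Red filters distinguish the signals.
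4. Sampling runs from hatching until plating finishes, paced by the eight. I will measure length but arrange the pictures by plate number, as size at onset may vary.
5. For each segment, any calcified sliver counts as a plate, and neuromasts are absent, midline only or off the midline. Plate ridges or neighbouring neuromasts will define that line. I will tabulate the two scores together without assuming the threespine pattern.
6. For the check, I will restain four spare fish weekly for the full two months, comparing them with stage-matched siblings receiving their first DASPEI. Only sustained agreement would justify following individual neuromasts.

The captions must explain that plate histories come from individuals, while the neuromast sequence is assembled across fish and does not demonstrate cause.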